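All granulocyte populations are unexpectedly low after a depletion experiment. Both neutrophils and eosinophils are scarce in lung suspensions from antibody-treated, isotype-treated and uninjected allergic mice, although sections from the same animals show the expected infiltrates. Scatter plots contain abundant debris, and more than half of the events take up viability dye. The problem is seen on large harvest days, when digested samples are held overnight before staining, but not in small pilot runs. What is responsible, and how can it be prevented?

The overnight hold is almost certainly killing the granulocytes, which survive poorly after digestion. Normal sections and losses in uninjected mice place the problem after harvest. Longer digestion or warm waiting times on busy days may contribute.

1. Stain on the day of harvest. Apply a fixable viability dye, Fc block and antibodies, then fix in 2% paraformaldehyde for 15 to 20 minutes. Wash, store dark at 4°C and acquire within a day or two, having checked that your tandem dyes tolerate fixation.
2. Digest in staggered batches of six to eight lungs, typically for 30 to 45 minutes at 37°C with collagenase and DNase I. Quench promptly in cold buffer containing serum and EDTA, and pipette gently.
3. If the workload is still too large, stagger challenges and harvests across days, with every treatment group represented in each batch. Holding intact lungs in cold tissue storage solution is a fallback, but needs validation.

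To confirm the cause, split one digest and compare immediate staining, immediate staining with fixation, and staining after the usual hold. Use counting beads, because disintegrated cells escape viability measurements. Fresh samples should be roughly 80% viable or better, and if they are also poor, shorten digestion and red cell lysis.

The affected runs cannot establish depletion efficiency, because gating cannot recover selectively lost cells, but the sections can still be quantified.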